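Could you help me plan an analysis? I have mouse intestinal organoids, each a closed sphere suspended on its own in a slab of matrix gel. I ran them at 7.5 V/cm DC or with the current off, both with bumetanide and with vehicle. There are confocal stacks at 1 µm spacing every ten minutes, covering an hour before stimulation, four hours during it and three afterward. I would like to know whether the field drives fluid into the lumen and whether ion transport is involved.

You can answer both questions from the volumes you already have.

The preparation that needs extra work is a dome continuous with a monolayer. There, the field sets the whole sheet crawling, which probably breaks the rim and can make the dome collapse despite inward transport. One then has to stall migration with a titrated dose of LY294002 and use only domes whose surroundings stay still. Your organoids are suspended individually in gel, so no sheet can pull on them. Go ahead with the standard analysis.

1. Select organoids whose lumens are closed at baseline and lie completely within the stack. Do this with the treatment labels hidden.

2. Outline the lumen in every slice. Sum the areas and multiply by the 1 µm spacing to obtain its volume at each time point.

3. Divide each volume by that organoid's mean over the first hour, so that large organoids do not dominate.

4. Look at the images behind any sudden fall. Record bursts by condition and show those traces separately, because fluid escaping through a tear tells you nothing about the direction of transport.

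5. Average the normalized volumes within each gel, and treat independent runs as your replicates.

6. Subtract the vehicle sham value from the vehicle field value at the end of stimulation. A positive difference indicates net fluid entry caused by the field, which is the expected direction.

7. Calculate the same difference for the two bumetanide groups. If it is smaller than the vehicle difference, allowing for uncertainty, bumetanide-sensitive ion transport probably contributes.

8. Plot the final three hours to see whether the lumens return toward baseline.

Keep your conclusion to net filling and its sensitivity to the blocker. Ion crowding at the outer surface is a possible explanation, but it comes from modeling, and your images will not measure it.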